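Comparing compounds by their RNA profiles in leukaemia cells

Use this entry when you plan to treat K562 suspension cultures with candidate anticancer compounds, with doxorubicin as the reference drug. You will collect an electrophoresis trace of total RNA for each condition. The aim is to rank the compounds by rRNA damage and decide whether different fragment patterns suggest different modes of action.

1. Test the cultures supplying your RNA for Mycoplasma by PCR, with positive and negative controls. Infection turns a diffuse drug response into sharp bands in doxorubicin-treated A2780 cells. The effect is unestablished in K562, but a cheap test guards against mistaking contamination for a mode of action.

2. Repeat any positive experiment in never-infected cells, or cured cells that retest negative, so that comparisons rest on clean cultures.

3. Run dose and time series with untreated controls, starting doxorubicin at 1–10 µM for 24–72 hours. Expect it to degrade K562 rRNA increasingly with exposure, so keep smeared treated samples.

4. Fix and repeat runs in which the ladder or known-intact RNA smears, because that damage is technical.

5. Score doses leaving more than 5 ng/µL of RNA. Divide total abnormal area by the 28S plus 18S area and normalize to matched controls. Include diffuse signal, or you will undercount damage.

6. Measure cell counts and drug-free regrowth, because killing need not raise the score.

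7. Rank compounds using the PCR-negative cultures, and send those giving sharp, treatment-dependent bands forward for cleavage mapping.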